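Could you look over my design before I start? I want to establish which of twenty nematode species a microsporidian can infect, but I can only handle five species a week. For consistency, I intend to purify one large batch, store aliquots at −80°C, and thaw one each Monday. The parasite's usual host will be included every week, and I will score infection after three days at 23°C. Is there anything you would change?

Your only check on the thawed aliquots is the usual host, which may become infected even by deteriorated spores. The same aliquot could have lost all ability to infect a marginal species, making the host range look too narrow. There is little evidence on this loss, and we do not know its speed or whether extra spores make up for it. I would therefore take the freezer out of the design.

1. Keep the parasite in live worms, and synchronize each week's larvae for Monday.
2. Every Monday, purify spores, filter away worms and eggs, count, and plate. Equal counted doses will provide your consistency.
3. Use two or more strains per species, add a higher dose, and repeat the permissive and spore-free controls weekly.
4. Look for meronts and spores at 72 hours, then revisit negatives at 120 hours. Aim to test each group with about three independent preparations.

If you must use a thawed tube one week, keep its positives and redo its negatives with same-day spores before reporting them.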